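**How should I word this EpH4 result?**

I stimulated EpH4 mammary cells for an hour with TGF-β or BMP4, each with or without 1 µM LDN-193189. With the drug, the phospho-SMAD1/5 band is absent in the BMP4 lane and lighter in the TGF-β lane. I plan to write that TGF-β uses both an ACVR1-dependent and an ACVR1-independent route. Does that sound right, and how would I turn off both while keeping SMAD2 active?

That pattern is expected, and it does not establish an ACVR1-independent route. Inhibiting a kinase leaves the protein in place. ACVR1 might still be gathering SMAD1/5 for TGFBR1 to phosphorylate, although this model remains unproven. Write that the TGF-β response was partly inhibited. Your BMP4 lanes already show that the compound is good.

To lose the rest of the band, supplement your 1 µM LDN-193189 with 0.125–0.25 µM SB-431542. That is 40 to 80 times less than the standard 10 µM, so SMAD2 phosphorylation is mostly retained.

On the next gel, put a no-ligand lane beside TGF-β lanes with vehicle, each drug singly, both together, and full-dose SB-431542. Collect at the peak of the response. Normalize phospho-SMAD1/5 and phospho-SMAD2, then report (inhibited − unstimulated) / (TGF-β alone − unstimulated) for each. Settle on the lowest supplement that takes the former to baseline and barely moves the latter.

As a cross-check, TGF-β should still induce JUNB under that condition, while ID1 and ID3 should respond far less.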